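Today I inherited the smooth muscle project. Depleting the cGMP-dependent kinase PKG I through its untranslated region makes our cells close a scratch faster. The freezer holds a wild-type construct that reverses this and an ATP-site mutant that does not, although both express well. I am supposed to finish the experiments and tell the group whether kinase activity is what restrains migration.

What does that failed rescue tell me? PKG I binds partners as well as phosphorylating them, and the substitution might change its shape or interactions without changing its abundance. Another ATP-site mutant could repeat the problem. Above all, I need a protein that is inactive for a different reason.

I will target individual residues that contact cGMP in the regulatory region, avoiding motifs that hold domains together. There are two cGMP sites, so I cannot assume one substitution abolishes activation. I will also make a fragment without the catalytic domain, keeping the leucine zipper and regulatory region whole.

Each construct goes into depleted cells at matched levels. I will measure VASP phosphorylation with and without a cGMP analog, then list activity beside scratch closure.

If an inactive cGMP-contact mutant restrains migration, that argues against needing catalysis, whatever the ATP-site mutant does. My blot could miss weak activity, so I would seek confirmation with the fragment in knockout cells. Failure across the panel would support a requirement without proving it. Today, the question remains open.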